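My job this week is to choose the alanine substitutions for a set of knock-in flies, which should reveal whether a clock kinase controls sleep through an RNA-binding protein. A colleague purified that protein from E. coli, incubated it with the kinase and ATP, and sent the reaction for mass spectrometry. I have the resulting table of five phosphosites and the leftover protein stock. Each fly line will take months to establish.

Those months could go into sites our kinase never touched. E. coli can phosphorylate a foreign protein on serine, threonine and tyrosine, and this table cannot say when each phosphate arrived. Phosphatase pretreatment might leave some behind, so I need a measured baseline. I will split the leftover stock, map it with and without kinase side by side, and keep only sites that appear or increase. Uncovered regions stay unknown. Before ordering flies, I will check that mutating the candidates reduces fresh radiolabel incorporation. Whether flies use those sites will still need testing.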